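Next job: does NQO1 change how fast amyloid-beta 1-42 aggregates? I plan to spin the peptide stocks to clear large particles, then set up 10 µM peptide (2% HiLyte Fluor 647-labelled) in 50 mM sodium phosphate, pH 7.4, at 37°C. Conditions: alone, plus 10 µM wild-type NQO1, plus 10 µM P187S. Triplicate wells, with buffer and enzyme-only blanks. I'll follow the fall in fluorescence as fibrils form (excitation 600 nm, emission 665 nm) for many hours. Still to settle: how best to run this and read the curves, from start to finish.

Run all three conditions together from one fresh peptide preparation and compare the half-times of the fluorescence fall. A longer half-time with NQO1 means slower aggregation, and a shorter one means faster aggregation.

Dissolve the peptide in dilute alkali, keep it cold, spin it and take the upper supernatant. Check its concentration, and mix labelled and unlabelled peptide before dividing it. Spin the enzymes too, and match their storage buffer in every well. Add peptide last to a black, low-binding plate, intersperse the conditions, seal it and start reading promptly at 37°C. Read about every five minutes with fixed gain and no shaking until the curves plateau. Repeat with at least three independent preparations, since triplicate wells mainly measure variation within a run.

Subtract the matching blanks and inspect the raw curves first. Then scale completed curves between their starting and final levels, and extract the half-time, lag time and maximum slope. Report a curve that never plateaus as incomplete, without stretching it to fit that scale. Compare half-times within each preparation, and check endpoint samples by pelleting or electron microscopy.

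The signal falls because dye molecules quench one another as they pack into aggregates. NQO1 carries FAD, which raises the thought of optical interference, but flavin absorbs around 450 nm and emits around 525 nm. It absorbs essentially nothing at 600 or 665 nm, so it will neither screen the dye nor add appreciable signal, and the enzyme-only blanks cover any scatter.

A longer lag with a similar slope suggests delayed nucleation, while a shallower fall suggests slower growth or fibril multiplication, although one concentration cannot fix the mechanism. If wild type delays the fall more than P187S does, the variant is the weaker inhibitor under these conditions.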